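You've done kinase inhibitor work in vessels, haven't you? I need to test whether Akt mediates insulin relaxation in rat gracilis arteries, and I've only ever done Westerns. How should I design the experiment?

I haven't done bench work myself, but the design I'd recommend is to compare insulin dilation with and without an Akt inhibitor in paired arteries from each rat, then use your Westerns to confirm the block. Pressure myography suits gracilis arteries because they develop their own tone. A wire myograph is easier to learn and also works, with preconstriction to about 60% of maximum. Either way, allow a few weeks of practice with someone experienced.

Hold the arteries at about 80 mmHg and 37°C for an hour, and accept those that develop at least 20% tone and dilate well to acetylcholine. Incubate with MK-2206 at 1 µM or matched DMSO for 30 to 45 minutes, then add insulin cumulatively from 0.1 to 100 nM, allowing about 10 minutes per step. Include 0.1% albumin to limit adsorption, and bubble gently because it foams. Run one curve per segment and finish in calcium-free solution, expressing responses as a percentage of maximal possible dilation.

Establish the insulin response against a time control first, because it is often modest and drift can mimic it. If it is weak, block ETA receptors with 1 µM BQ-123, since insulin also releases endothelin. Check that starting tone is similar with the inhibitor and that dilation to sodium nitroprusside survives. Plan on six to eight rats, with the rat as your n, and compare curves by repeated-measures ANOVA.

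If MK-2206 reduces dilation, confirm it with a second inhibitor, such as ipatasertib. Wortmannin at 100 nM tests upstream PI3K, and L-NAME at 100 µM tests downstream nitric oxide.

For the blots, snap-freeze separate arteries after 10 minutes of insulin, pooling several per lane, and probe Akt Ser473 and eNOS Ser1177 (human numbering) alongside their totals. MK-2206 should lower phospho-Akt, but ATP-competitive inhibitors like ipatasertib can raise it while working properly, so judge those by a substrate such as PRAS40.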